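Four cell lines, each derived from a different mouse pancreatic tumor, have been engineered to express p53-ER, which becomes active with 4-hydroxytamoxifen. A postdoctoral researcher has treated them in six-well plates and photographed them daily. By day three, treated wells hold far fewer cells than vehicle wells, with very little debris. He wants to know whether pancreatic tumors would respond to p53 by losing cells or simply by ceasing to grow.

Measure death in cells embedded in 3D Matrigel, and keep monolayers as the comparison. The reason is that a death count reflects both the p53 signal and whether the surroundings allow that signal to kill. On plastic, cells may only arrest even though they would also die in a tumor. A staurosporine control uses another trigger, so it cannot settle this. The remaining steps follow from how the counts arise.

1. Colonies must be separate to be scored. Start with about 5,000 cells per chambered coverslip well in a cold 3:2 mixture of Matrigel and medium. Set it at 37°C, cover with medium, and allow 48 hours.
2. The effect must be attributable to p53. Give 100 nM 4-hydroxytamoxifen or vehicle, renewed daily, in both formats, and treat cells without the fusion too.
3. Extraction can discard dead cells. At 72 hours, therefore, stain the gels intact with calcein AM and ethidium homodimer. Calculate dead / (live + dead) over several focal planes.
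4. A leaky membrane does not identify apoptosis. Fix parallel gels for an hour in 2% paraformaldehyde and an hour in 1% glutaraldehyde. Quench the autofluorescence, check the background, permeabilize, block, and stain overnight for cleaved caspase-3, initially at 1:200.
5. Arrest also lowers cell numbers, so pulse separate wells with EdU. For flow cytometry, dissolve gels in cell recovery solution for 45 minutes at 4°C, then trypsinize.
6. Each format has its own background death, so compare each with its own vehicle control. Large colonies can die centrally without treatment, so look for death elsewhere too.

Conclude that apoptosis occurs when the dead fraction and caspase signal both increase, and present both formats, labeled. The supporting evidence comes from one mouse lung model, and other laboratories' results are mixed. Test all four pancreatic lines both ways and, if possible, stain tumors with TUNEL and for Ki67.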